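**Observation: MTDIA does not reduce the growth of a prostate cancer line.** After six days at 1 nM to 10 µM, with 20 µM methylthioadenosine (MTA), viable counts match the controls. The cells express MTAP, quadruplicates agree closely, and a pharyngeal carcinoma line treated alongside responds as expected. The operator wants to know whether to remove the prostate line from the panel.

**Possible cause:** The exposure was too brief, even though the positive control responded. Nanomolar sensitivity can emerge as late as day 12, perhaps because cells initially increase MTAP.

**Action:** Log the result as unresolved. Repeat for 12 days or more with added MTA, changing medium and compounds every 48 hours. Count and expand the cultures every four days, normalizing to MTA-only controls. Support for this duration is limited, so run longer if the IC50 has not settled. Remove the line, or call it a negative control, only if no response ever appears.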